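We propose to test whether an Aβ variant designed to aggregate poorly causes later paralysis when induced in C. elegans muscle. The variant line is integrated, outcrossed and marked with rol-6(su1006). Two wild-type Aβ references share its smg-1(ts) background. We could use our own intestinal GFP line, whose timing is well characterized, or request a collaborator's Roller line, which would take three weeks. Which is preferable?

Using the familiar reference would mean changing the transformation marker along with the protein. A comparison cannot tell which of its differences the investigator cares about, so any effect of the accessory gene is assigned to the gene of interest.

In this case the error would favor your hypothesis. The rolling variant line could outlast the GFP reference even if the altered peptide were every bit as harmful as the original.

One might expect a movement defect to hasten paralysis, but rol-6(su1006) strains paralyze later than intestinal GFP strains carrying an identical Aβ construct. Why is unknown, and too few strains have been examined to supply a correction factor. Please wait for the collaborator's Roller line.

Shift both strains from 16°C to 25°C as synchronized third-stage larvae, and pilot the scoring window. In at least three runs, subtract the Roller reference's time to 50% paralysis from the variant's. Claim reduced toxicity only if the delay holds between the Rollers and an immunoblot at about 24 hours shows comparable total Aβ.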